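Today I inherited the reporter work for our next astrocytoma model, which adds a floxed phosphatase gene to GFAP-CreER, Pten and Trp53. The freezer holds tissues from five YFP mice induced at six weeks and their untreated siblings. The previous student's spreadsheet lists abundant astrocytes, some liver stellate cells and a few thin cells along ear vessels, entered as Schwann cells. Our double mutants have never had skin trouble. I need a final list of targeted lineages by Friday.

Those ear cells lie along vessels, and nothing here shows they are glia. They could be endothelium, which at least one GFAP-CreER line labels sparsely. Our double mutants cannot settle this, since Pten/Trp53 loss can spare skin vessels while additional Ptpn12 loss brings angiosarcoma in nearly all animals. Our phosphatase might also be permissive. I will stain for CD31 everywhere, starting with ear, foot and perianal skin, and outline vessels before viewing YFP. I will score roughly 3,000 endothelial cells per site across mice, verify hits with ERG in confocal stacks and check the untreated siblings.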